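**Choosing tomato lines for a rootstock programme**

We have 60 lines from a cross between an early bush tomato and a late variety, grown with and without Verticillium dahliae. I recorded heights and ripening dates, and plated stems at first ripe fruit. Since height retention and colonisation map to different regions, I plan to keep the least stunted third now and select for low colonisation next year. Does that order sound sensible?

It assumes that the first cut leaves colonisation unchanged, and separate loci don't guarantee that. In an early-by-late cross, both traits may be tied to development time.

Before discarding anything, tabulate days to ripening in uninoculated plants (D), mean inoculated height over mean control height (H), and the percentage of stems yielding fungus (C). Then calculate r(H,D) × r(C,D), the correlation that timing alone would produce between H and C.

A positive product warns that your cut may favour colonised lines. This can happen in Arabidopsis with Verticillium, where slow families can be more stunted but less colonised, leaving a loose correlation of around +0.3. A negative product suggests that the cut would help you, and one near zero means little indirect effect. The Arabidopsis evidence is narrow, so don't borrow its sign for tomato.

Compare the product with your observed r(H,C). The association remaining beyond timing is [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstrapping lines gives an interval. Then rank all 60 on each trait separately, keep those acceptable for both, and retest in another season.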